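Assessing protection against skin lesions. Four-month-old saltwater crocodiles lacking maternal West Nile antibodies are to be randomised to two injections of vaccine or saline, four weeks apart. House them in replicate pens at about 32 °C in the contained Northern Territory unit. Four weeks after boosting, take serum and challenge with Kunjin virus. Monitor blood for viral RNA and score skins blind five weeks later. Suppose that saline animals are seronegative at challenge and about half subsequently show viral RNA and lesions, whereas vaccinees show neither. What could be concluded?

Kunjin virus circulates naturally in Northern Territory mosquitoes, so it is worth asking whether wild infection could have supplied the antibodies, viral RNA or lesions. To mislead us, it would need to have immunised the vaccinees selectively before challenge, or infected the controls selectively afterwards.

Neither is plausible here. The animals are in a contained unit, and the saline group serves as sentinels for the eight weeks between first injection and challenge. Their seronegativity shows that no appreciable transmission occurred over most of that period. A very recent infection could escape serology, but with random allocation and replicate pens there is no reason for it to favour one treatment. Any stray exposure after challenge would likewise reach both groups, and would simply add to the virus that vaccinees had resisted.

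The result would therefore support the conclusion that two doses protect young saltwater crocodiles against detectable Kunjin viraemia and the associated skin lesions when challenged four weeks after boosting. The absence of maternal antibodies excludes passive protection, and blind scoring guards against biased assessment of the skins. Disease in about half of the controls shows that the challenge worked and provides the baseline against which the vaccinees' clean blood and skins are judged. Report the proportion affected in each group, with a confidence interval for efficacy that allows for pen, since its precision will depend on the numbers of animals and pens.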